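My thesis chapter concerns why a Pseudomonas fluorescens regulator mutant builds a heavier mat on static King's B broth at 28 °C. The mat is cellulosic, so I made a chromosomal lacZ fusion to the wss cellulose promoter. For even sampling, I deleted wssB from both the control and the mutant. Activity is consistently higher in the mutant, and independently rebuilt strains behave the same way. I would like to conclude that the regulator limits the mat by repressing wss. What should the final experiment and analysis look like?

The usual approach is to divide mutant by control and assume that their common deletion washes out. Its flaw is that losing cellulose synthesis may change how the promoter responds to losing the regulator. A nearly nonexistent effect can then appear as about a doubling. Rebuilding the strains rebuilds that interaction too, so your consistency cannot rule it out.

Begin by making a control and a regulator mutant that carry the same single-copy fusion and retain every matrix gene. Your conclusion must rest on this pair. Inoculate independent cultures of all four strains on the same days, in static King's B at 28 °C, and harvest when the mats differ.

Take the mat together with the broth beneath it and homogenise well. Use that suspension for both OD600 and the enzyme assay. Should flecks survive, normalise to total protein as a cross-check, or the heavier mat may seem more active merely because you missed some of its cells. Allow for scattering by debris with Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

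For the chapter, state the fold change between the cellulose-producing strains, its confidence interval and their difference in units. If it lies close to one, conclude that wss transcription is not substantially affected and look at other outputs. A mat can depend on cellulose without this regulator controlling the cellulose promoter.

Then present the ΔwssB pair as a test of genetic interaction. Run a two-way ANOVA on log activity and inspect the interval for the regulator-by-wssB term. A tight interval around zero validates those strains for this assay. Anything else calls for checking genotypes and biomass estimates, then relying on the intact result.

This behaviour is known from only one regulator and promoter in Vibrio fischeri and remains unexplained, so your two backgrounds may well agree.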